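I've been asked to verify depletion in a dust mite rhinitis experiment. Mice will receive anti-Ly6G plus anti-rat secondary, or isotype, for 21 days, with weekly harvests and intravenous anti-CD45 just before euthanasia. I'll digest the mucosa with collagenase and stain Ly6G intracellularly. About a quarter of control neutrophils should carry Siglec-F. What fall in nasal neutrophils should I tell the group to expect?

Blood contamination is everyone's first worry, but the intravenous label lets me exclude those cells.

What bothers me more is describing a whole class with one figure when its members may not respond alike. Those that barely move will water down the response of the others. I remember this from yeast transcripts catalogued as accumulating when a nuclease is lost. Some entries, possibly misclassified, don't accumulate, and they give the averaged chromatin profile a dip that confirmed members lack.

My class is neutrophils, and all its members are legitimate, but it still has two parts. If the Siglec-F+ quarter fell by 90% and the rest by 10%, I would report a 30% depletion. We'd call that a weak treatment, having almost eliminated one population.

So I shouldn't promise a single figure. Over weeks, this regimen can suppress nasal Siglec-F+ cells more consistently than Siglec-F− cells. Nobody knows why, and findings differ between labs, so I need to check our model. I'll split the extravascular CD11b+ Ly6G+ cells by Siglec-F, using a fluorescence-minus-one control. On days 7, 14 and 21, I'll calculate 100 × (1 − mean treated count / mean control count) for each subset, with confidence intervals, and report both beside the total.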